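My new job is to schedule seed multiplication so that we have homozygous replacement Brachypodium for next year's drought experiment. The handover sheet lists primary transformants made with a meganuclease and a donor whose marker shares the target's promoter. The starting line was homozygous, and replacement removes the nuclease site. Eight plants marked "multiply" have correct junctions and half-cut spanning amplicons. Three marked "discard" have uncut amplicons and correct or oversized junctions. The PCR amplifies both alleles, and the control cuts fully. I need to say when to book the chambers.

Any date depends on starting with parents that transmit the replacement. The eight could easily carry recombined donor elsewhere, or edits absent from the germline, costing me a generation. I will rescue the three and sow their selfed seed first. Losing both sites probably signals the strong, early cutting behind heritable replacement, and an oversized junction can be real targeting with one end-joined side. The eight get spare trays. This preference has little evidence behind it and guarantees nothing, so I will book chambers once screening about twelve offspring per parent yields verified homozygotes.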